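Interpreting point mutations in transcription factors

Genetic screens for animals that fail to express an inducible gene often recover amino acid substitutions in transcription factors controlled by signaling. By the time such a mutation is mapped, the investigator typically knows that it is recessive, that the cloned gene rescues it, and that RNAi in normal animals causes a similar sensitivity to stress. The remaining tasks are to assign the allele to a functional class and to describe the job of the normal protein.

Begin by depleting the factor in the mutant. Treat wild type in parallel, include empty-vector controls, verify the knockdown, and record target expression apart from survival. Removing an inactive protein should repair nothing, so recovery of expression shows that the mutant product causes the defect through something it does.

This step matters because certain factors are repressors until a signal makes them activators. A variant confined to the repressing state is a gain of function, although it can be recessive and rescuable. Both this variant and absence of the factor prevent induction, so survival assays make them look alike. How commonly this happens is unknown, as the evidence rests on one gene.

Next, compare the allele with independent nulls. Greater severity than the null, both when homozygous and when placed over a null, indicates a harmful activity. Equal or milder effects throughout, with no reversion on effective knockdown, indicate loss of function.

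Finally, deduce normal function from the nulls by measuring endogenous targets at rest and after stimulation. Failed induction demonstrates a positive role. Repression may be hidden by resting signaling, so also ask whether removing the factor restores basal expression in an upstream pathway null.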